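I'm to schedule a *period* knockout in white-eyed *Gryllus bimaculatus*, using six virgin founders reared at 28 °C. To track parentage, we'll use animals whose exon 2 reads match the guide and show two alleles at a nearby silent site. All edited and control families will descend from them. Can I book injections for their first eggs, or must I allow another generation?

I'd be trusting an old stock to be normal at a gene it wasn't chosen for, and inherited damage can flatten a comparison. A much-engineered yeast can grow so poorly, possibly through chromosome rearrangements, that good and bad enzymes rescue it equally.

White-eyed crickets can carry a *period* deletion that mimics a knockout when homozygous. Carriers pass sequencing because only their intact exon 2 amplifies, and breeding them out could cost me a generation.

But that requires one chromosome to contribute nothing to the read. Each of my founders will show two alleles within exon 2, so both chromosomes have it, and neither can carry that deletion. I'll pair them and book injections for the first eggs.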